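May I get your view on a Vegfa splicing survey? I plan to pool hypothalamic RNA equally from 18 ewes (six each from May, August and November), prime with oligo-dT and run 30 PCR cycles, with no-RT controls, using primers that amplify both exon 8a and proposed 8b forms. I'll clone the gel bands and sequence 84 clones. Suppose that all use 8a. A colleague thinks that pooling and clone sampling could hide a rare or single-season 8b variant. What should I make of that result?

Your colleague's concern can be sized with a little arithmetic. If each clone is an independent draw from the amplified transcripts, the chance of missing a variant present at fraction f is (1 − f) raised to the power 84. That is about 43% for a variant at 1%, about 1% for one at 5%, and about one in 7,000 for one at 10%. Finding none puts the 95% upper limit at roughly 3.5% of the pool.

Pooling dilutes a single-season variant about threefold, assuming that total Vegfa expression is similar across seasons. The corresponding limit is therefore roughly 10% of that season's transcripts, and somewhat higher if that season contributes less Vegfa RNA. A variant making up 30% in one season would almost certainly appear, whereas one at 3% would be missed nearly half the time. So a trace form could escape, but a substantial seasonal switch to 8b would not.

These estimates assume comparable recovery of the two forms. Shared primers make that reasonable, and the 8b product should be somewhat shorter than its 8a counterpart, so it is unlikely to be at a disadvantage in PCR or cloning, provided that the gel you excise covers its expected size.

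I would take the result as good evidence that 8a is the predominant form in ewe hypothalamus across the sampled months, and that 8b is not a major product in any of them. Report that no 8b was detected among 84 clones, with an approximate upper limit of 3.5% of pooled transcripts. Your colleague is right that this does not prove absence, but deeper sequencing of each season separately is needed only if variants below those limits matter to your question.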